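A bioinformatician would assume that sorting a genome into its parental copies preserves the sequence. Yet I read that FALCON-Phase keeps only the stretch of each alternative sequence that aligns to the main assembly. Unmatched ends are dropped, so the copies look too similar and genes seem missing.

Bead cleanup of DNA has a similar blind spot. With about 40% isopropanol, most single strands below 40 nucleotides never bind, and the recovered mixture is biased toward longer ones. Both procedures impose an entry test that some wanted material fails.

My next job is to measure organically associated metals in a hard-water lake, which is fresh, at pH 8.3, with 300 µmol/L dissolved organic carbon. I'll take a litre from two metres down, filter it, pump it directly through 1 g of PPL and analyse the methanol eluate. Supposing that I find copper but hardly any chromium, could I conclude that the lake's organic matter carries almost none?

I too would be inferring absence from what passed a test, although anything that fails it is invisible. Sticking to PPL is my equivalent of aligning or binding to beads, and ligands charged at pH 8.3 are my unmatched ends and short strands. Their chromium could be in the waste bottle, so the conclusion wouldn't follow.

Neither analogy tells me whether acid would help, since it also dissociates complexes. For fresh river water the answer is known: pH 2 holds roughly four times the carbon, giving a net doubling of copper and tens of times more chromium. For my lake that remains a suspicion. I'll split one filtrate, bring half to pH 2 with trace-metal-grade HCl, and compare replicate, blank-corrected yields and metal/carbon ratios. I'll include an inorganic chromium(VI) spike before treating any gain as native complexes.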